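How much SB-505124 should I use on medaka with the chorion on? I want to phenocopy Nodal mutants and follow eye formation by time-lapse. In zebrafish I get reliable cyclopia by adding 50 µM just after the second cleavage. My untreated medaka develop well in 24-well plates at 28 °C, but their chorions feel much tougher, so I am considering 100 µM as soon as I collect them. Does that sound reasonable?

You only need 7.5 µM, even through the chorion, but your start time matters more. Medaka treated before the blastula stage are reported to disintegrate. Zebrafish have no such restriction, which is why your usual routine gives no warning.

Let the eggs develop without inhibitor to stages 10–11, usually 6–8 hours after fertilization at your temperature. Inspect them and remove any that are not yet blastulae. Do not leave it until gastrulation, or Nodal will have had time to work. Mix 1.5 µL of 10 mM stock into 2 mL of medium and keep the embryos in it, giving siblings solvent only.

Take pictures at 5-minute intervals between roughly 8 and 45 hours. By late segmentation, you should see somite loss and major central nervous system abnormalities, often with cyclopia.

How often early exposure destroys embryos, and how that depends on dose, is poorly documented, so log your losses separately. If treated eggs collapse while controls thrive, recheck your staging. If the phenotype is mild, change the dose without starting earlier.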